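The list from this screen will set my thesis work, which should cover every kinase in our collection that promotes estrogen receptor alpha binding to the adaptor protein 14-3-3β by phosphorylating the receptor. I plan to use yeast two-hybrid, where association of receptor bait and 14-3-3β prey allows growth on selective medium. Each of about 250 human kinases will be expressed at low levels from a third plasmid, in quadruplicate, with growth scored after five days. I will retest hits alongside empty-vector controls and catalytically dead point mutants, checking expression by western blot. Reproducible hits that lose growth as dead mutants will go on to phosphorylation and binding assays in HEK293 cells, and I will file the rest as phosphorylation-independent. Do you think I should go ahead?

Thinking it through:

Growth after five days tells us that reporter expression crossed a threshold. The receptor has its own activation domains, which work in yeast and can be strengthened by phosphorylation, so a kinase could produce growth without recruiting 14-3-3β. Such a hit would pass the dead-mutant test, but the HEK293 binding assay should reject it. Likewise, an unstable mutant could mimic a need for catalysis, but the western blots cover that.

The discarded kinases get no such second look. If a dead mutant still supports growth, can we say that phosphorylation contributes nothing? Many kinases bind 14-3-3 proteins, and one that also docks on the receptor could bridge bait and prey while additionally phosphorylating the bait. If bridging alone clears the growth threshold, removing catalysis could weaken binding severalfold and leave the day-five plates looking identical. Residual activity in a point mutant could do the same. Low expression makes this less likely, without excluding it.

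For kinases that never give growth, we are assuming even more, namely that they were active at all. Cyclin-dependent kinases need suitable cyclins, MAP kinases need upstream activation, and others require second messengers or partners that yeast may not supply. Some will stay at membranes, away from the nuclear bait. An inactive or misplaced kinase will fail in all four replicates, exactly like an irrelevant one, and even a good western band would not distinguish them. We can be nearly certain that this affects part of a collection of 250, though we cannot tell whether that part includes true receptor kinases.

Because the thesis is meant to cover every relevant kinase, we should run the screen but drop the rule that files the rest as phosphorylation-independent. Every reproducible hit should go into the HEK293 assays beside its dead mutant, however that mutant grew. The non-hits should stay unresolved until they have been through a plate-based binding assay in human cells, with appropriate activation where needed.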